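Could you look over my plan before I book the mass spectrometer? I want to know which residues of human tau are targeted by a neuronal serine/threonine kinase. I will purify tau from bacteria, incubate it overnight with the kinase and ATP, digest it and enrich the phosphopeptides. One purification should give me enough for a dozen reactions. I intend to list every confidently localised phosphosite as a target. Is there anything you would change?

Add at least three reactions containing tau and ATP but no kinase, and run as many with kinase. Bacterially expressed substrate can yield phosphosites without any added enzyme. For α-synuclein made in E. coli, about half the sites found with the kinase PKR also appear with ATP alone, and a single control misses roughly half of those. Labs get differing results, and tau is another protein, so find out what your own batch does.

1. Set up all six reactions separately from the same purification, and incubate them together.
2. Spike each equally with β-casein. One workable recipe is 2.5 μg β-casein and 27.5 μg bovine serum albumin per 20 μg of substrate.
3. Digest, enrich, measure and search everything identically, injecting a blank and the controls first.
4. Tabulate how often each site appears in each condition. If the controls are all clean, assign the reproducible sites to your kinase preparation.
5. If they contain sites, my first bet would be to compare amounts. Extract each phosphopeptide's peak area in every run, even where it was not identified, and divide by the β-casein phosphopeptide signal. Credit the kinase only where the rise over controls repeats and exceeds the scatter between replicates.
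6. Confirm key sites independently. You could compare radiolabelled ATP incorporation into wild-type tau and alanine mutants, alongside kinase-only reactions, although losing one real site among many may barely dim the signal.

My suspects for any control signal would be phosphorylation in the bacteria, a stray kinase, carryover and false assignments, and I wouldn't pick among them yet. Analysing no-ATP and phosphatase-treated tau would help you narrow them down.

A site found in both conditions may still be a true target, so keep it listed as possible until you have measured a rise. Book time for six samples and a blank, and hold off on mutants until you have seen the controls.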